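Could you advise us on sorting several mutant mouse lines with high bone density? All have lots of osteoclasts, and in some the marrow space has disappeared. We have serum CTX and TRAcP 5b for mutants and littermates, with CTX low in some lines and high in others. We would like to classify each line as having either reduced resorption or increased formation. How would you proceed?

Run a resorption culture on every line, including those with high CTX. Barely functional osteoclasts can accompany high serum values, and TRAcP 5b is an unreliable denominator because its release may fail as well.

Wherever bone fills the marrow, use spleen precursors for mutants and littermates alike. Differentiate them on bone slices with M-CSF and RANKL, then calculate each mouse's resorbed area per osteoclast. Call a defect when osteoclasts form but the mutant/control confidence interval falls under a margin chosen beforehand from control variability. Reserve the formation label for lines with positive evidence, such as faster formation on calcein labeling.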